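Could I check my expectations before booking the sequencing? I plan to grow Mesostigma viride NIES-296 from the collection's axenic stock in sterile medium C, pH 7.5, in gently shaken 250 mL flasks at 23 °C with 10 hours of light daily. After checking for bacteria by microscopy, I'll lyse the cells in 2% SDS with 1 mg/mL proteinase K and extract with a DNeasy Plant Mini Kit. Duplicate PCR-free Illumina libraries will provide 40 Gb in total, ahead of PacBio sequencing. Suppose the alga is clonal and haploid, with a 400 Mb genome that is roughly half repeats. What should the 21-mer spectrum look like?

The textbook spectrum assumes DNA from one genotype, sampled fairly evenly, and your kit was designed for ground land-plant tissue. Mesostigma should suit both. It has scales rather than a tough wall, so SDS and proteinase K should open it readily, and PCR-free libraries limit composition bias.

Bacteria missed by microscopy could add a separate peak, but they would need to supply a substantial share of the DNA to confuse the picture, which is unlikely from checked axenic stock. Organelle DNA will certainly be present, but it contributes few distinct 21-mers at very high depth. Even at 10-20% of reads, it would only shift the nuclear peak down proportionally.

Expect one main peak. Your 40 Gb gives 100-fold base coverage, or about 87-fold 21-mer coverage with 150-base reads, falling to roughly 65-80 after errors and organelle reads. There should be a steep error spike near one, a clear valley, and no heterozygous peak at half depth. Repeats will give a long right tail, perhaps with bumps at twice and three times the peak depth. The main peak should account for roughly 200 Mb or somewhat more, since diverged repeats often look unique. Keep the counting ceiling high when estimating genome size, and go ahead and book.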